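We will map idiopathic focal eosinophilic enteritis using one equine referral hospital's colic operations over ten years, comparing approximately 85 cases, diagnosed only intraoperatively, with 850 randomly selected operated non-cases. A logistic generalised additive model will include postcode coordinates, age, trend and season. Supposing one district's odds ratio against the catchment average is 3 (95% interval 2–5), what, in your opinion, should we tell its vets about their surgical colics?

The mapped odds ratio responds to the local balance between eosinophilic enteritis and other diagnoses among horses reaching surgery. If the disease made up the same share of operations everywhere, after allowing for age, trend and season, the map would be flat however many horses each district contained or referred.

Travel distance could distort this if it filtered cases and controls differently. However, both groups present with colic, travel to the same hospital and undergo surgery, and nobody knows that a horse is a case when referring it. The general decline in referral with distance therefore cancels. Some selection by severity could remain, for example if distant horses with strangulating lesions were more often euthanased at home. To generate an odds ratio of 3 alone, though, it would have to remove about two thirds of the district's other surgical colics while sparing the cases, or half to reach the lower limit of 2. Nothing described suggests such strong selection.

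A real shortage of other surgical diseases could also raise the ratio without any extra enteritis. It would need to be similarly large, and the statement about the mix of operated colics would still be true. It would matter for a claim about incidence per resident horse, which this design does not estimate.

The district's vets can be told that, among their colic patients operated on at this hospital, the odds of idiopathic focal eosinophilic enteritis are about three times the catchment average, plausibly two to five times, at comparable age, season and year. It deserves a higher place on their differential list, although most surgical colics will still have other causes. An absolute percentage would require the control sampling fraction, since the ten-to-one ratio was chosen by design. The usual indications for prompt referral and surgery remain unchanged.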